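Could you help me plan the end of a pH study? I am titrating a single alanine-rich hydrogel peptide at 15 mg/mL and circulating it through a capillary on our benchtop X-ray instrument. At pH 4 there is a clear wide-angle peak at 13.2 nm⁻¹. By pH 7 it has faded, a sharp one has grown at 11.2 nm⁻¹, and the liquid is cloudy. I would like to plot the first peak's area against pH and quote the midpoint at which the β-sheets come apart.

The new sharp peak at 11.2 nm⁻¹ shows that something is still ordered at pH 7. Using d = 2π/q, your 4.8 Å reflection has given way to one at 5.6 Å. Sheets can stack that closely, particularly with small alanine side chains, despite the customary 8–12 Å. Oblique packing may meanwhile remove the strand reflection without separating the strands. Your midpoint could therefore describe repacking.

First, prepare trifluoroacetate-free samples in D₂O at both ends and the middle of the titration. Reproduce the acidity, concentration, counterion and elapsed time, then record amide I infrared spectra. If a strong, narrow band persists near 1620 cm⁻¹, sheets remain, even alongside a disordered component near 1650 cm⁻¹.

Next, look for fibrils by cryo-EM and small-angle scattering. Bundling would fit the cloudiness.

If both checks are positive, call this a transition between β-sheet packings. Offer stacking only tentatively, since few peptide families support this reading and testing it takes aligned-sample diffraction. If the infrared band vanishes too, consider another conformation.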